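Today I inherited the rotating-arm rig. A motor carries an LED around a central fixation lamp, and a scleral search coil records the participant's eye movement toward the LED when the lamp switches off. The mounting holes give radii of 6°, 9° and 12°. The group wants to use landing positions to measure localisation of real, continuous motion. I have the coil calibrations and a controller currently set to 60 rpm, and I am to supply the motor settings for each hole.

Sixty rpm is comfortable for attention, but my measurement depends on the saccade reaching the orbit. At the outer hole the LED would travel about 75°/s, where I should expect the eye to stop about a third short. A precise coil will simply record that shortfall precisely.

I need to work backwards from gain, which is amplitude over radius. Taking gain ≈ 0.39 + 0.56 exp(−0.010v) and accepting 0.85 gives a path speed v of about 20°/s. The motor limit is then 60 × 20/(2πR) rpm, or about 32, 21 and 16 rpm from the inner hole outward. A single setting would have to be 16.

The evidence that path speed is the controlling variable is modest, so I will check it on this rig. I will run each hole at rest and at half, one and two times its limit, extinguishing the LED at saccade onset to limit adaptation. Every short saccade stays in. If gain against path speed forms one curve across holes, I will read my final ceiling from it. Otherwise each hole gets its own measured ceiling.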